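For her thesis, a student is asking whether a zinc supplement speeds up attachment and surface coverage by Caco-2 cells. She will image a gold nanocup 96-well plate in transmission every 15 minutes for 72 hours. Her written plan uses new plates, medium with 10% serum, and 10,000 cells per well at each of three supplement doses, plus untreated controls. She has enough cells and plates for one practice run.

Question 1. Why might her plan produce weak curves?

Only cell material adjoining the gold is detected. Caco-2 cells attach relatively poorly to bare gold despite serum, and 10,000 cells supply only scattered contact.

Question 2. What should she do differently?

Most importantly, she should coat with polyethyleneimine (PEI), which can be expected to improve attachment and signal over bare gold, poly-L-lysine or collagen IV. Every well, including blanks, gets 50 µL at 100 µg/mL for two hours at 37°C. Two sterile water washes then clear the toxic unbound PEI. After recording baselines in warm medium with the matching zinc dose, she should seed 20,000 cells in 100 µL for a stable response, and subtract the mean cell-free background from each frame.

Question 3. What should the practice run establish?

Evidence from other groups is inconsistent, so it should show whether PEI and denser seeding help on her plates. It should also test zinc in uncoated or collagen-coated wells, since whether PEI conceals treatment effects or binds charged supplements is unknown.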